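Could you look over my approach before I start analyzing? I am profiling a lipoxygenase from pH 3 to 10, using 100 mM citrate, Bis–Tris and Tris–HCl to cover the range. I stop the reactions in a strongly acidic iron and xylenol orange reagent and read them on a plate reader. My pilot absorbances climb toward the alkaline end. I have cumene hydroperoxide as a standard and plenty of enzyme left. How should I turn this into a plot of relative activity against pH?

Most people would run one standard curve and apply it to the whole plate, trusting the acid to make every well equivalent. Unfortunately, wells can reach almost the same final pH and still respond differently. Expect something like double the signal from Tris at pH 10 as from Tris at pH 8, with smaller rises within the other buffers. Some of your climb may come from detection alone. Here is what I would do.

1. Make a blank and a full set of standards for every buffer and pH on your plot. Use the very bottles that supply your reactions, at 100 mM. This matters more than anything else below. If you add conditions, stay away from phosphate, since it ties up iron.
2. On the day, prepare 9:1 methanol/water containing 440 mM perchloric acid, 2.0 mM ferrous sulfate and 0.29 mM xylenol orange. It is linear to roughly 100 µM. For weak samples, 110 mM acid gives at least five times the sensitivity, but is linear only to around 20–35 µM and still needs separate curves.
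3. Rerun your reactions with an enzyme-free control at each pH. Combine 30 µL of each sample, control or standard with 150 µL of reagent, leave for 15 minutes at room temperature, and read at 570 nm.
4. Fit the straight part of each curve individually. Subtract the control from each sample and divide by the slope for its buffer and pH.
5. For absolute amounts, run your real product beside the cumene standards and multiply by the cumene slope over the product slope.
6. Test a known hydroperoxide concentration in every condition, ideally using your product. The buffer effect is poorly understood and documented only for cumene hydroperxide standards. For linoleic hydroperoxide, absorbance at 234 nm (ε = 25,000 M⁻¹ cm⁻¹) offers a second check in transparent buffers, though agreement is established only at pH 6.
7. Finally, calculate rates from the concentrations and plot each as a percentage of the highest.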